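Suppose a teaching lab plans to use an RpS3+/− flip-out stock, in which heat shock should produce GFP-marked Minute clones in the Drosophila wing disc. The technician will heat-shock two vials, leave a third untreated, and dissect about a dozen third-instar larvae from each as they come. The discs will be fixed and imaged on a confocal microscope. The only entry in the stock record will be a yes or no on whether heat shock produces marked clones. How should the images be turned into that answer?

Start from how a marked patch arises. Heat shock induces FLP, FLP excises the cassette in some cells, and those cells pass the marker to their descendants. The image therefore reflects both whether clones were founded and how much tissue they went on to occupy.

The second of these is usually expressed as coverage:

coverage = marked loser area / pouch area

Minute clones cover less of the pouch in males than in females. If a fraction f of the discs is female, then:

pooled mean coverage = f × female mean + (1 − f) × male mean

Two samples with different values of f can thus differ in coverage with no treatment effect at all. That is why experiments on Minute clone size call for sexed larvae and comparison within one sex.

The stock record, however, asks only whether marked clones appear. Both sexes make them, and a small patch counts as a yes just as a large one does. No area enters the answer, so the ordinary procedure is right:

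1. Dissect the larvae as they come, keeping heat-shocked and untreated material apart.
2. Fix and mount all the discs in the same way.
3. Image through the epithelium with identical settings, so that a patch outside one focal plane is not missed.
4. Score a disc as positive if it holds a distinct group of GFP-marked cells, disregarding isolated specks of debris.
5. Count positive discs in each group. The untreated vial shows how much marking arises from leaky FLP expression.

If the untreated discs are also widely marked, check the stock and the rearing temperature before crediting the heat shock. If clones appear routinely after heat shock and are rare or absent without it, write yes in the record. Go ahead with the larvae unsorted.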